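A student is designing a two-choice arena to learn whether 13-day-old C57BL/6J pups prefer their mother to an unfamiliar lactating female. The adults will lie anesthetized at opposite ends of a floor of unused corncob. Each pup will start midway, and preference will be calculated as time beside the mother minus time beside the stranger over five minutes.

A pup must move before it can show a preference. Mean score therefore equals the fraction leaving the start multiplied by their mean score, so widespread freezing pulls it toward zero. In mother-only tests, experience shows that most such pups freeze on clean bedding. We assume this carries over to two choices, so check it. Randomize control littermates from several litters between clean corncob and 30 cc of soiled home bedding per 100 cc of corncob, spread evenly. Home odor could itself influence choice. Score immobility separately, and keep the mixture if it reduces freezing.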